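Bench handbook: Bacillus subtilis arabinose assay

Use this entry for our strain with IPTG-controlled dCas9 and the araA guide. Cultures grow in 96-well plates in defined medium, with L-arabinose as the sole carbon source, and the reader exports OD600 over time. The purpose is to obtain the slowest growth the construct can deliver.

1. Inoculate without IPTG, because repression during lag may enrich cells with poor knockdown.
2. Induce when log OD starts increasing linearly. This can bring the lowest growth rate to nearly half that obtained by inducing immediately.
3. Verify at dosing that the expected plateau exceeds eight times the current blanked OD, because depleting AraA takes roughly three doublings, sometimes more.
4. Score the lowest short-window slope of ln(OD) before the substrate runs out, because slowing develops gradually.
5. Always include wells induced at inoculation, because this timing has had little validation.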